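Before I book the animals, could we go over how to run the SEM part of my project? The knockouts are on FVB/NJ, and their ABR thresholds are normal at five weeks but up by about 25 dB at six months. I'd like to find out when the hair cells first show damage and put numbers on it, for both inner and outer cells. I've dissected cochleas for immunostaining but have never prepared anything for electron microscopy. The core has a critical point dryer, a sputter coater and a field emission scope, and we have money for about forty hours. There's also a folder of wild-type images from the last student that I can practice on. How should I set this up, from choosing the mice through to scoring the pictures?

I'd compare knockouts with wild-type littermates at five weeks, three months and six months, using six per group, balanced for sex. That allows about 50 minutes per animal, plus ten hours for piloting and repeats. Practice on spare mice first.

- After ABRs, immediately perfuse cochleas with 2.5% glutaraldehyde in 0.1 M cacodylate with 2 mM calcium chloride, and fix overnight. Reserve the opposite ears for immunostaining or TEM.
- Decalcify in EDTA, dissect, remove the tectorial membrane, osmicate, dehydrate, critical point dry and coat with 5 nm platinum.
- Image fixed apical, middle and basal positions at 5 kV.
- Score missing, fused and shortened bundles blind, about 20 inner and 60 outer cells per position, treating each mouse as one replicate.

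Practice on the old images, but set scoring criteria from age-matched controls processed alongside knockouts. Normal FVB/NJ inner hair cells can develop enlarged, knobbed cuticular plates by about four months, mimicking damage. Score plates separately from bundles, and check ambiguous bulges by TEM, where normal plates remain uniformly dense.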